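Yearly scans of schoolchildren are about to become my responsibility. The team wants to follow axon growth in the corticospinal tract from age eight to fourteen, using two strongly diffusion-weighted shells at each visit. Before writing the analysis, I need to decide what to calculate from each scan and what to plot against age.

A smooth curve could fool me. Healthy adults give repeatable yet systematically different corticospinal radii by spherical mean and spherical variance, so I must check children. Variance is no sure escape, since simulated astrocytes and oligodendrocytes lift both values even while somas cancel.

At every age, I'll average order-zero and order-two harmonic norms over coherent segments, convert each to a radius, and examine paired differences and concordance. I'll also test noisy synthetic cylinders and age-appropriate diffusivities. Should a gap withstand that, I'll draw two curves labelled effective MR radius, without claiming what separates them.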